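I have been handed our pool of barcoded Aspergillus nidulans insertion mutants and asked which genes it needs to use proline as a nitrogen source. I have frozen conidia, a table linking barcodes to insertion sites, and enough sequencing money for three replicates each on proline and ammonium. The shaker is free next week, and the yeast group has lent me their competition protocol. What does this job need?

I need replicates that agree, and shaken mycelium may correlate at only about 0.1, perhaps because lucky germlings dominate the biomass. Fresh spores from agar should get me nearer 0.6. So I'll save starting conidia, plate the rest on both media, and sequence each replicate's mixed new conidia. My score is log2(final/starting barcode share), averaged per gene. Poor sporulators will drop everywhere, so I'll require depletion against the ammonium plates as well as the start. The evidence across species is thin, so I'll first pilot for replicate agreement and loss of known proline mutants.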